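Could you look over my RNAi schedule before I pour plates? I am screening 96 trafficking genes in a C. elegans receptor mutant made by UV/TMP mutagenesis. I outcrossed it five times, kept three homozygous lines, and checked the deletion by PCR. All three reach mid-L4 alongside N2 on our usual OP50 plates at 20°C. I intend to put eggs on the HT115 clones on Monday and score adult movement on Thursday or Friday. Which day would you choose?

All your evidence of healthy growth comes from OP50, but your screen runs on HT115. Mutagenized stocks can retain extra mutations that become obvious only after that switch. RB2355 has one in the copper importer gene chca-1, which roughly doubles development time and reduces movement on HT115 without RNAi. That is only one stock, so yours may be fine, but check before choosing a day.

First, obtain an independent null, ideally a CRISPR deletion in your N2. Plate bleached eggs from it, N2 and your three lines on OP50 and pure empty-vector HT115. Even 1% OP50 can let a bad line pass. Time three replicates of over 50 animals to mid-L4, allowing five days or more.

Next, choose a line that matches the independent null. If all lag behind it, consider screening with the new allele. Rescue by 10 µM copper chloride would suggest copper deficiency, but do not supplement the screen.

Finally, pick the day from the validated HT115 timing, compare each clone with the same genotype on empty vector, and confirm hits in the independent allele.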